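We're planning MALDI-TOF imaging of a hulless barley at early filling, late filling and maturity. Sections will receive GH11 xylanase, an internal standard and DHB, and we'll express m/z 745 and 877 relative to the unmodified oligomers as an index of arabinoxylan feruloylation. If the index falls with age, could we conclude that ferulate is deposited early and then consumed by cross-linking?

Your interpretation needs each peak to mean the same compound in samples whose makeup is changing. A measurement that sorts only by size pools everything of that size, and a trend in an unnoticed member passes for a trend in the target. On blots of cells expressing the enzyme TTLL11, for instance, an unidentified modified protein runs amid the tubulins and lends defective mutants an apparent activity on tubulin.

In young wheat, the unnoticed member is known. Heavy acetylation yields fragments at 743 and 875 whose M+2 isotopes hide the small feruloylated peaks, exaggerating early ferulate. I can only suspect this in your barley, but if it holds, your decline could reflect loss of acetyl groups even while feruloylation rises.

So inspect each stage for 743, 875 and ladders with 42 Da spacing. If they are absent throughout, this objection lapses, although cross-linking would still need its own evidence. If they appear, do what uncovers the feruloylated oligomers in wheat, and digest with xylanase plus acetylxylan esterase. Make sure that the esterase preserves a feruloylated standard, set its dose on the youngest grain, and treat all stages alike. The acetylated peaks should vanish, and you should calculate your index from whatever then remains at 745 and 877.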